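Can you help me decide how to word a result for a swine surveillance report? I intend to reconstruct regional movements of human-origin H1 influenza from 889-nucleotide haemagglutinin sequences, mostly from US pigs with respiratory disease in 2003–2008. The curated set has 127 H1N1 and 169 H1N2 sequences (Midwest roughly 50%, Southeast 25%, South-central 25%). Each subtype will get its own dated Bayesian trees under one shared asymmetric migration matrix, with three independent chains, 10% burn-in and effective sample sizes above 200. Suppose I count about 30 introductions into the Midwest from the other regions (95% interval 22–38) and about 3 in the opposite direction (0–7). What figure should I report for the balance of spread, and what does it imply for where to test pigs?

I count 296 sequences, about 148 from the Midwest and 74 from each other region. Could that imbalance create the direction? Discrete location models tend to place ancestors in the most heavily sampled region, which would make the Midwest look like a source, the opposite of this result. More sequences also reveal more introductions, but the two destinations being compared, the Midwest and everywhere else, have about 148 each. The Midwest also holds roughly two-thirds or more of US pigs, so half the sequences is hardly excessive. Erasing the asymmetry would take around a tenfold bias, which I don't see here. The direction also fits the routine shipment of millions of young pigs to Midwestern finishing farms.

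Next I wonder whether the count saturates or the sequences run out of information. Thirty introductions among 148 sequences leaves about five sequences per introduction, well short of the ceiling, although brief unsampled incursions will be missed. At roughly 0.004 substitutions per site per year, 889 nucleotides gain three or four changes annually, enough to resolve regional lineages over several years.

The small denominator matters for wording. Thirty against seven is about four, whereas thirty against zero is unbounded, so the direction is much firmer than the exact ratio. I would calculate the inward share in each posterior sample to obtain its interval.

I would write: "Among sampled human-origin H1 lineages in 2003–2008, we inferred about 30 introductions into the Midwest (95% interval 22–38) and 3 out of it (0–7), so roughly 90% of these movements were inward." Roughly ten to one is fair shorthand for these lineage movements. For testing, the Midwest is the best place to catch accumulated diversity and possible reassortants, especially at farms receiving pigs. Continued sampling in Southeastern and South-central source herds offers earlier warning of what will arrive.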